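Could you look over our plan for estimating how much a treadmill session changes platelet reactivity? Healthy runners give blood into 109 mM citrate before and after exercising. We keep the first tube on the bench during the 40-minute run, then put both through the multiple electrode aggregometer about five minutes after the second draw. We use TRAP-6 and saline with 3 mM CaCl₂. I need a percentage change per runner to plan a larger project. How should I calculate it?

Your first tube is about 45 minutes old at testing, and your second is only five. With calcium in the diluent, that alone could make the second TRAP reading around 30% lower and mimic an exercise effect. Calcium helps rested citrated blood, but in very fresh blood plain saline appears to give more, because its response is already complete.

1. Give both tubes the same delay, and record it.
2. Preferably, test each one 30 minutes after its own draw, keeping your calcium diluent.
3. If you need immediate readings, test each at five minutes in 154 mM NaCl without calcium. Avoid intermediate delays, since the crossover point is unknown.
4. Keep everything else identical: 300 µL each of blood and warm diluent, three minutes at 37 °C, 20 µL of 1 mM TRAP-6, and six minutes of recording.
5. Calculate 100 × (after − before) ÷ before from the areas under the curves.

The timing evidence is sparse and may not hold after exercise. Before committing, run both diluents on several runners' samples at five and 30 minutes, and examine the mean paired differences with confidence intervals.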